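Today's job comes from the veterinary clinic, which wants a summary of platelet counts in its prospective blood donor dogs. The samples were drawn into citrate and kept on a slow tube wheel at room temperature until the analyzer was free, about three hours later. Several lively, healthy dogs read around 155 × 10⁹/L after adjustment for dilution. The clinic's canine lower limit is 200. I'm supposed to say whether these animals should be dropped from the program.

The wheel worries me more than the dogs do. In human citrate blood, three hours of gentle turning clumps away about 30% of the count, double what standing does. Allowing just 10–20% would leave these animals below the limit, whereas 155 / 0.70 is about 220. They may well be normal, but I can't assume a human factor holds for dogs.

First I'll ask for fresh EDTA samples, counted straight away with a smear check. Human EDTA counts hardly shift with rotation. Putting magnesium sulfate on the same wheel is no safe alternative, because in people it falls about as far as citrate despite keeping well upright.

Then I'll measure our own loss. Each dog's paired tubes, one turning and one still, get duplicate counts at baseline, 15 minutes, and one, two and three hours. Change is 100 × (later − baseline) / baseline. I'll accept only observed times whose confidence interval fits within our allowable bias, say ±4.5%, since a straight line could hide a steep early drop. Meanwhile, tubes go in a rack.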